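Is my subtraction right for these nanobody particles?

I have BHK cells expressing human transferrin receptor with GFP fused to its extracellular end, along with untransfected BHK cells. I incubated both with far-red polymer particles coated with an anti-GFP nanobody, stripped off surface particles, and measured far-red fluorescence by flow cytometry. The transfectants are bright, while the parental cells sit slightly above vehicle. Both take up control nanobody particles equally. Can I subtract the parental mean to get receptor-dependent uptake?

Best answer: Readings like these arise because cells swallow some particles nonspecifically, while cells displaying the target take up extra. The parental signal becomes misleading when the antibody also recognizes the host's version of the receptor, as an anti-human EGFR antibody may in hamster cells. That calls for blocking with free antibody in both lines.

Your nanobody binds GFP, which has no hamster counterpart, and your control particles show matching nonspecific uptake. So yes, subtract each line's vehicle mean, then subtract the corrected parental value from the corrected transfectant value.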